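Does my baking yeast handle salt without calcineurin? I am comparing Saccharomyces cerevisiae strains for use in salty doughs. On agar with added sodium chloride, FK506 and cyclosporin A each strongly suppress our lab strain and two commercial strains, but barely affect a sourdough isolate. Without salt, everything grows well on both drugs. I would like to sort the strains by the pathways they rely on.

The usual approach is to accept two agreeing inhibitors plus sensitive controls as proof, but none of that establishes inhibition inside your sourdough isolate. One drug works through FKBP12 and the other through cyclophilin A, yet both can leave calcineurin active in the same strain. Expect genetic removal to do more harm.

Make two independent knockouts per background, removing all copies of either the regulatory gene CNB1 or both catalytic genes, CNA1 and CMP2. Ideally, confirm by restoring the native locus. Spot fivefold dilutions with and without salt, on vehicle and each drug. Without drug, a mutant trailing its parent by n spots is down roughly 5^n-fold, before allowing for any defect without salt. If it also trails the treated parent, suspect partial inhibition. Further drug damage to the mutant points to other targets.

Next, run triplicate shaken growth curves with and without salt. A knockout that beats other knockouts on agar may lose that edge in liquid.

This reasoning rests on limited evidence from another fungus under heat stress, so let these comparisons decide for your yeast.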